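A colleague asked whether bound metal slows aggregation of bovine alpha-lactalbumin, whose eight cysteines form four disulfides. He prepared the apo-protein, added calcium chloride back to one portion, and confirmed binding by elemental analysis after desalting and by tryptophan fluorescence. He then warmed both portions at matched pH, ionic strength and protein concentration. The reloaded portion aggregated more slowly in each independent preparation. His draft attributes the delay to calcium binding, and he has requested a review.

The attribution is reasonable. With any protein that has had its metal put back, I consider whether the loading could also have changed the chain covalently. That is a real concern when copper meets free cysteines, as in SOD1, because copper can catalyze their oxidation while metal content and activity still look normal. The resulting preparation may then appear better protected than binding alone would make it.

Here the added metal is calcium, which does not catalyze that chemistry, and the protein's cysteines are already paired. There is therefore no reason to require a thiol count or a separate cell-metalated reference before accepting the comparison. Both portions came from the same apo stock, binding was verified, and the solution conditions were matched.

He should finish the analysis as planned. For each preparation, he can calculate the difference in time taken to reach a common aggregation threshold, then report the mean difference with its uncertainty. The draft can say that calcium binding slows aggregation under these conditions, giving the temperature, buffer and measured calcium content.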